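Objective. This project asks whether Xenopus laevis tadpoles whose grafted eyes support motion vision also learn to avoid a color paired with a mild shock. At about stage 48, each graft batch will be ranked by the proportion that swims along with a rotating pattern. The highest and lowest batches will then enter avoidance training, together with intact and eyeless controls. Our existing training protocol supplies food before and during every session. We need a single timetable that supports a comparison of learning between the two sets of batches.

The natural first choice is to extend the generous feeding of the training protocol to the whole project. That could spoil the ranking. Full tadpoles tend to rest, and resting gives no direction to score, so a batch that sees well but is only half active can rank alongside blind animals. The learning comparison would then use wrongly sorted batches.

We will therefore switch feeding states between assays.

1. Every batch will finish its last meal and move to clean medium 24 hours ahead of the pattern test.
2. We will test without food, including any morning feed, and average following across both rotation directions.
3. Before ranking a batch low, we will count its motionless animals and inspect for food residue.
4. Meals will restart immediately and continue for two days.
5. Animals will eat just before training and have food in the arenas, because hungry tadpoles fail to learn.

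These timings reflect experience and judgment rather than controlled comparisons. A pilot will check that intact animals swim, stay healthy and subsequently learn.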